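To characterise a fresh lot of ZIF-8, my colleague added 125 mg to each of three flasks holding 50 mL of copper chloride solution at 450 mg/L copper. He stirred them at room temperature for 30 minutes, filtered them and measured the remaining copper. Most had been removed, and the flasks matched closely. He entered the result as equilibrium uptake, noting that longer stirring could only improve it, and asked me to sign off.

The entry should read "uptake at 30 minutes" for now, because longer stirring could lower it. ZIF-8 can gather copper rapidly and then lose part of it, probably as the framework breaks down and weakly bound metal escapes. At about this dose and concentration, the final value could be 20–25% lower. Matching flasks establish only repeatability, and surplus sorbent offers no guarantee either.

The evidence is narrow and other laboratories' findings are mixed, so he should test his own lot as follows.

1. He should extend the run, which is the essential change. Suitable times are 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, followed by 6 and 24 hours, with each sample filtered at once.
2. He should convert each concentration Cₜ to uptake in mg/g using q = (450 − Cₜ) × 0.050/0.125. The copper supplied allows at most 180 mg/g, but nothing requires the solid to reach that.
3. He should inspect concentration against time before any modelling. A trough followed by a climb larger than the scatter between flasks shows copper returning.
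4. He should report equilibrium only where several consecutive late values are indistinguishable. An earlier maximum goes on a separate line as transient uptake.
5. If uptake drops, he should set aside the pseudo-second-order equation, t/q = 1/(kqₑ²) + t/qₑ, with rate constant k and equilibrium uptake qₑ. It cannot represent a decline, and a curved plot of t/q against t signals trouble.
6. He should record diffraction patterns of unused and exposed powder, and weigh and digest the residue to account for both copper and zinc. A changed phase means the plateau describes the transformation product.

I will sign off once the plateau is established. Any literature values he cites beside it should come from similar contact times and copper-to-sorbent ratios.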